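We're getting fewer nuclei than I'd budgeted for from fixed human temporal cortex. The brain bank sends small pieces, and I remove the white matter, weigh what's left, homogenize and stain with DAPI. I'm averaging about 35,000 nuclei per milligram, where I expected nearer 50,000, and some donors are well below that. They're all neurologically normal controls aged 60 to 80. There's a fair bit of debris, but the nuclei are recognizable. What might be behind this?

My best bet is incomplete recovery from heavily fixed tissue. Banked samples may have spent months or years in formalin, which makes nuclei harder to release and dimmer with DAPI. Your expectation is reasonable as a rough average, though 35,000 per milligram could be real for some samples.

1. Long fixation leaves nuclei trapped in debris or too faint to count. Look for DAPI-positive nuclei inside fragments, including anything retained on a filter. Mince finely and grind in a glass Tenbroeck with 40 mM sodium citrate and 1% Triton X-100, counting every five minutes until the yield plateaus. For stubborn tissue, try 30 minutes in 10 mM citrate, pH 6, at 80 to 90 °C beforehand, and stain longer with about 1 µg/mL DAPI.
2. Nuclei are being broken or lost. A long postmortem interval makes them fragile, so grind less if counts fall with further strokes. Rinse the homogenizer into the sample and count before any spin or filtration.
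3. The weights are inflated. Just 3 mg of liquid on a 15 mg piece lowers the apparent density by 17%. Equilibrate all pieces in the same buffer, blot consistently and weigh promptly.
4. The density really is lower. It varies with area, layer and donor, and published values also reflect tissue shrinkage. Take pieces spanning pia to white matter from the same gyrus. Normal aging alone is unlikely to explain a 30% deficit.

Start by asking the bank for fixation durations and postmortem intervals, and plot your yields against both. Then run the grinding time course on one high and one low donor. A rising count indicates trapped nuclei, a falling count indicates damage, and a stable count with empty debris points toward weighing or biology.

If it remains unclear, count an adjacent piece by optical disector, allowing for shrinkage, or request briefly fixed or frozen tissue. Meanwhile, budget on your lower-yielding donors, at perhaps 25,000 nuclei per milligram.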